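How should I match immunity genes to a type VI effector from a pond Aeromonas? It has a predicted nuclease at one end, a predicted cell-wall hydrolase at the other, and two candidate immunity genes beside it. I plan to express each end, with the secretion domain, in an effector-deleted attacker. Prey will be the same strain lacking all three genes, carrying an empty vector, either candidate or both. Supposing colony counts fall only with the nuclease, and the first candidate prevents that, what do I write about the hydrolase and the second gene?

Write "unresolved" for now. A secreted, functional Aeromonas cell-wall domain can leave kin unharmed even when they lack its immunity gene. Nobody knows why. Without killing there is nothing to rescue, so your second gene would look useless either way.

First confirm that the hydrolase truncation is secreted. Then express the domain in E. coli with a periplasmic signal, using the secretion domain alone as a control. E. coli isn't guaranteed to be susceptible, so if nothing happens, check expression and leave the question open.

If it is toxic, you still need to test delivery. Find your attacker's other antibacterial effectors by comparing wild-type and secretion-deficient secretomes. Their killing would hide yours, so delete them, keeping immunity and structural genes. Check that this attacker spares E. coli until you give it the full effector.

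Now repeat your four-prey panel in E. coli with that attacker and stronger induction; 0.1% arabinose in place of 0.05% works for the known case. Assign the second gene to the hydrolase if it alone protects against that truncation.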